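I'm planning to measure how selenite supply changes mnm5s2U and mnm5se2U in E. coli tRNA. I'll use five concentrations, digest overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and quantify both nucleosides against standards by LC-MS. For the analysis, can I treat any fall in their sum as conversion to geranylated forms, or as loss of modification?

Calculating by difference assumes that nothing goes astray between the cell and the detector, yet your molecules spend hours with active catalysts. Conditions supplied for one transformation can bring about another, and the result gets attributed to biology. Oxygenase assays show the danger: supplementary iron can turn a peroxide product into an isomer, probably by breaking its oxygen–oxygen bond, so the enzyme is assigned the wrong function.

For you, the digest is the added chemistry. Both nucleosides may read low, and not necessarily by the same fraction. A shift from sulfur to selenium could therefore change their sum with no loss of modification at all.

Specifically, extensive digestion can release both as unidentified products 154 Da heavier, and the geranyl form does this too. Clearing the resistant dinucleotides doesn't ensure recovery, because their cleavage apparently generates these products. Nor does a well-recovered nucleoside spike.

Add positive-mode windows of ±0.2 at m/z 458.1 for the sulfur form, 506.0 for selenium and 594.2 for geranyl. Search the whole run, and also extract each free nucleoside and its dinucleotide, 306.025 Da heavier. Build each total from all three forms with their own response factors. If substantial forms lack calibration, report the free nucleosides as lower bounds and don't interpret the remainder.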